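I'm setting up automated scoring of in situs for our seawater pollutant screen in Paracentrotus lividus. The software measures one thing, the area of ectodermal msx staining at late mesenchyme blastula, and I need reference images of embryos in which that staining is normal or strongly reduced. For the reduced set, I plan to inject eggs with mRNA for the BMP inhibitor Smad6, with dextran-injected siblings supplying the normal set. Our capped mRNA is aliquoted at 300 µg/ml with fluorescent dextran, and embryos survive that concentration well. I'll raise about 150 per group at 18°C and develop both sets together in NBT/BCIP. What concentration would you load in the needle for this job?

The software sees only stained area, so these reference embryos need a much smaller msx domain. A paler domain of the same size would serve poorly. Ectodermal msx lies on the dorsal side and depends on BMP2/4 signaling, which makes Smad6 a reasonable way to remove it.

The 300 µg/ml aliquots are known to be tolerated, but survival tells me little about inhibition. At a tenth of that concentration, I would expect nearly normal staining. As the dose rises, the weakly stimulated margins should disappear first, followed by the dorsal center. Smad6 acts inside cells by competing with signaling components, so it must remain sufficiently abundant throughout the responding ectoderm.

Could several times more reverse the effect? At high levels Smad6 might also interfere with Nodal signaling. Nodal specifies ventral ectoderm, so losing it might seem likely to expand dorsal markers. But Nodal also induces BMP2/4 in this embryo, and without it the ectoderm tends toward ciliary band identity. I would still expect little msx. The response should therefore level off near zero, and imperfect pathway specificity would matter little for training images.

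The real cost of a much higher dose is delayed or malformed embryos, whose stained area could mislead for other reasons. Going higher would also require concentrating or remaking the RNA without evidence that this stock is inadequate. Diluting it would risk partial suppression to solve a toxicity problem you do not have. Raising embryos at 18°C is appropriate, 150 allows for failed injections, and developing both sets together should keep color reaction time from creating a false difference.

I would load the existing 300 µg/ml undiluted. My two precautions would be to retain only evenly fluorescent embryos at the proper morphological stage, and to confirm by eye that their ectodermal domain is strongly reduced against siblings before labeling the images. I am fairly confident about the direction of the effect, and moderately confident that this dose will give enough strongly reduced examples.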